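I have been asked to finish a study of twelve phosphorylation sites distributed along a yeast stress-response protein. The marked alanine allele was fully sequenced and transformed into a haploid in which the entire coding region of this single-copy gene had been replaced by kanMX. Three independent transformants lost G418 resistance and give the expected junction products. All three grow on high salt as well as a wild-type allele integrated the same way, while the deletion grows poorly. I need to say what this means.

A hasty verdict would wrongly dismiss these strains as likely partial revertants and send me off to rebuild them on plasmids. That worry belongs to integrations in which wild-type sequence remains in the cell, as it does in a heterozygous deletion diploid. There, the intact copy could erase scattered substitutions despite a correct marker swap, so the final haploid's sequence has to be established before growth means anything.

My recipient was a haploid with its only copy of the coding region completely removed. It had no wild-type codons to copy at any of the twelve positions. Recombination in the flanks must bring in the coding sequence from my verified fragment.

I will therefore proceed as usual, with ordinary strain confirmation and replicated growth comparisons against the matched wild-type integrant. The deletion's poor growth shows that the assay detects loss of function. My conclusion is that phosphorylation at these twelve sites is unnecessary for growth at this salt concentration, leaving open unmapped sites and subtler effects.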